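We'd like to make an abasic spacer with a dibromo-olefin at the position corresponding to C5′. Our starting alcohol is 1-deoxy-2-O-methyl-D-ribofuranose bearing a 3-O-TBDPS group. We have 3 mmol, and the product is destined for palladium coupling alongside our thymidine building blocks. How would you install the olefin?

Taking a method onto a differently substituted ring makes me ask whether the reactive intermediate could now reach another group in the same molecule. That may be why 2′-O-methyluridine gives polar waste in this chemistry unless N3 is benzoylated: its uracil is thought to attack the aldehyde.

Such a reaction requires a nucleobase, however, and your sugar has only hydrogens at C1. Whatever pucker it adopts, there is no uracil to react or to protect.

Go ahead with the standard sequence. Oxidize with IBX (2.5 equivalents) in acetonitrile at 85 °C behind a shield, then chill, filter and dry. Add the crude aldehyde to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed at 0 °C, and stir for two hours at room temperature.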